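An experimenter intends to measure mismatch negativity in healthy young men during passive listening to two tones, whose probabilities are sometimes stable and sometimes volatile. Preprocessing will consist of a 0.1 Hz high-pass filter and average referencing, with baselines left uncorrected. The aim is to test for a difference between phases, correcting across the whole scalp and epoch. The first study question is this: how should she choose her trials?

She should decide in advance to use pitch changes and repeats that follow at least two identical tones. She should then discard surplus repeats until, at every preceding run length, she has one standard per deviant.

The second question is this: if requiring five identical tones gave a large overall mismatch negativity, could she trust a null phase difference?

She could not trust it on that basis. With her preprocessing, the five-tone requirement captures the overall response well but sometimes overlooks that it is greater in stable phases, near 200 ms. A shortage of trials, together with slow drift, is the likely cause. The two-tone minimum with matching finds the difference.

The third question is this: could she lower the minimum but keep every standard, to have more data?

That would be a different procedure, and the benefit is not established without matching. If twenty deviants follow three identical tones, she should keep exactly twenty standards with that history, and do likewise for every other length.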